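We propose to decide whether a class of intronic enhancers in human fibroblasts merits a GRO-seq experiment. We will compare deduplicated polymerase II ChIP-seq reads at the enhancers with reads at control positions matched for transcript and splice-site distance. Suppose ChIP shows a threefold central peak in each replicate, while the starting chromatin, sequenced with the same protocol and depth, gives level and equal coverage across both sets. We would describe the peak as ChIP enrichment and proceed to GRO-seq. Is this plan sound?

The plan is sound. A comparison with control positions misleads when the test sites are unevenly represented before immunoprecipitation, as intronic CTCF sites downstream of exons are in human and mouse cells. Here, deep matched input is level and equal at both sets. There is no rise to explain the peak and no dip to inflate a ratio, so dividing by input would leave the comparison essentially unchanged.

We will therefore align the windows on enhancer centers, orient them by host-gene transcription, and average ChIP counts in each bin. We will report the enhancer-to-control ratio for each replicate, with intervals obtained by resampling the matched pairs. The input curves will appear beside the ChIP curves.

The proposed wording also fits the evidence. Input cannot reveal bias introduced during the pull-down, so any claim about occupancy or pausing will wait for the independent assay that is already planned. If the profiles look as supposed, we will report ChIP enrichment and carry out GRO-seq to look for a coincident sense-strand peak.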